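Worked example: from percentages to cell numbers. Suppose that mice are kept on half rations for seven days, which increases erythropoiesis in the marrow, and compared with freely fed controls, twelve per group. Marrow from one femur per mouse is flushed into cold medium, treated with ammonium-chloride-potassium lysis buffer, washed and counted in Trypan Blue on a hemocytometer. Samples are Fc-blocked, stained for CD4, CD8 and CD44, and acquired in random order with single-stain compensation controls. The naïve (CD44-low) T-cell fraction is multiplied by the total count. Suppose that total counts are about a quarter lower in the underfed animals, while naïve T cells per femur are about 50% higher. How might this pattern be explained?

Start with the arithmetic: 1.5 times as many naïve T cells in 0.75 times as many total cells means their frequency has doubled. Loss of other cells alone would raise the frequency by only a third and leave the number per femur unchanged.

The extra erythropoiesis does raise a question about the denominator, because lysis spares many immature erythroid cells. However, you count and stain the same lysed suspension, so these cells raise the total and dilute the fraction, and the effects cancel. Trouble arises only if you count them but gate them out. Explaining the whole increase would require roughly a third of the counted cells to be excluded in underfed mice alone, which is unlikely with a gate covering all intact cells. Blood carried over during flushing is also a poor explanation, since its contribution is small and underfeeding generally lowers circulating lymphocytes.

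The likeliest reading is real accumulation of naïve T cells in a marrow that has lost other cells, probably including B-lineage precursors. Underfeeding raises corticosterone, which promotes CXCR4-dependent homing and retention of T cells, while the marrow supports their survival. Redistribution is more plausible than new production, since naïve cells divide little and underfeeding shrinks the thymus. Falling counts in blood and spleen would support this explanation.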